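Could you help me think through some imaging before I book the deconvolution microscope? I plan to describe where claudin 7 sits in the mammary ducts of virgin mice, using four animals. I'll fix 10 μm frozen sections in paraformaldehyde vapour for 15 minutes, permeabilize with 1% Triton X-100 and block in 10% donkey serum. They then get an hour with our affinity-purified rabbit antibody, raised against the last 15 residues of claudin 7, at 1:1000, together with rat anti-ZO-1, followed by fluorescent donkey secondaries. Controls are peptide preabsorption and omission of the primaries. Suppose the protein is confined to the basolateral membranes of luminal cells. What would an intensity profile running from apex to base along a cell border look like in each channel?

Let's draw two neighbouring luminal cells with the lumen at the top, and run our line down their shared border. ZO-1 marks the tight junction at the top of that border. Below it lie several micrometres of lateral membrane, before we turn onto the basal surface.

Could our antibody also be showing us a relative such as claudin 1? Their tails share some sequence, including the final YV, and preabsorption wouldn't expose this, because the peptide would block cross-reacting antibodies too. To change our picture, though, those antibodies would have to give a signal comparable to that from claudin 7, most plausibly as an extra junctional peak. The tails differ at many positions, and we're using an affinity-purified antibody at high dilution, so a substantial contribution is unlikely. An unexpected junctional peak would be the reason to test it on cells expressing claudin 1.

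We should also allow for blur. Even after deconvolution, we have roughly 0.2 to 0.3 μm resolution in the image plane, and two to three times worse in depth. Adjacent domains will therefore overlap slightly, but over a small fraction of the border. Choosing cells whose apex and base lie in one focal plane keeps that overlap small.

So we expect ZO-1 to give one sharp peak at the apical end, roughly half a micrometre wide, and then fall to near background. Claudin 7 starts near background, rises on the basal flank of that peak, and stays elevated down the lateral border, perhaps with bumps where it clusters. It continues to the base of the luminal cell, then drops as we leave it. The basal face may look dimmer, since it contributes one labelled membrane where the lateral border contributes two. A little overlap at the ZO-1 peak is fully compatible with basolateral confinement, and the plan is suitable for seeing this pattern.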